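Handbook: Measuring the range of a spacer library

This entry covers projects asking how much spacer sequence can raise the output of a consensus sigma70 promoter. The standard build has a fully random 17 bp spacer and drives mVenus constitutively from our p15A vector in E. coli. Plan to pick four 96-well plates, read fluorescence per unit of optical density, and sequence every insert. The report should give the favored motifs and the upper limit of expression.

1. Build two controls alongside the library: the same pool without promoter boxes, and a 15 bp spacer version. Expect most main-library clones to carry the extended −10 motif. On limited evidence, these controls escape that skew.
2. Transform matched DNA amounts into one batch of competent cells and count colonies. The main library may give several-fold fewer than the 15 bp version, though this estimate is weak and could partly reflect assembly.
3. Sequence all three, and compare motif frequencies at each position with controls and chance, which is one in sixteen for a two-base motif. Comparing bright with dim wells fails because both are enriched.
4. Do not substitute a weaker ribosome binding site for the controls. Cutting output about 30-fold that way uncovers no stronger promoters.
5. Investigate synthesis or cloning if the promoterless pool is skewed, since that skew needs no promoter. Reassemble if only yield is low. Analyze normally if yield and composition match.
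6. If only the main library is skewed, treat it as selected, whatever its yield. Stronger variants may have been lost, so report the top value as a lower bound, and do not call enriched motifs strengthening.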